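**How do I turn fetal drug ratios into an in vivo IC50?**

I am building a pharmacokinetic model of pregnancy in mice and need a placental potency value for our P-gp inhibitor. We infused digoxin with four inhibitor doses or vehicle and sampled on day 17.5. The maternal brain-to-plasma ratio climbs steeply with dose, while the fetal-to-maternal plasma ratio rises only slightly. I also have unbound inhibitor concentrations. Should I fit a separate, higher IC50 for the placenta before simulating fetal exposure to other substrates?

Those fetal data cannot support a higher IC50. Even complete loss of placental P-gp raises the digoxin ratio by less than about half, so strong inhibition can give an almost flat curve. Your model could then badly underpredict fetal exposure to other drugs.

The likely cause is the placenta's construction. Mouse P-gp lies between two syncytial sheets coupled by gap junctions. Digoxin has low passive permeability and appears to fit through the roughly 1.4 nm pores, escaping efflux. Brain capillaries lack this arrangement, so the brain response does not validate the placental readout.

Here is how to get a usable value.

1. Rerun the dose series with paclitaxel, a lipophilic substrate about 1.6 nm wide. This matters most, because it expands the available range to around sevenfold on day 17.5.
2. Deliver about 3 µg/h under the skin for 48 hours as a first attempt, and confirm steady state. Assay fetal and maternal plasma with a quantification limit near 0.2 ng/mL. Avoid bolus or whole-fetus data.
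3. Dialyse both plasmas to equilibrium for each dose group to obtain the unbound fraction, fu. Calculate K = (fetal concentration × fetal fu)/(maternal concentration × maternal fu). Omitting binding understates K about threefold. Keep gestational age identical, as fetal albumin is rising quickly.
4. Include knockouts, and measure labyrinth MDR1A and MDR1B to check that dosing has not changed their abundance. Do not fix the curve's ceiling at K = 1, since K stays below one even without P-gp.
5. Define R as knockout K over vehicle wild-type K, and F as treated K over that same baseline. The remaining activity is a = (R/F − 1)/(R − 1).
6. Fit a = 1/(1 + I/IC50), where I is the unbound inhibitor concentration.

The size rule is provisional, so check each substrate you simulate against knockouts where you can. Neither the bypass nor these magnitudes should be carried into a human model.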